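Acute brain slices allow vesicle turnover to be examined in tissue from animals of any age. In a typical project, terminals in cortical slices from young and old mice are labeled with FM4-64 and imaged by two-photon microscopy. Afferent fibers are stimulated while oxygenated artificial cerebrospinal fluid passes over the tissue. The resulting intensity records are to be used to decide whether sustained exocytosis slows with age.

Superfuse a β-cyclodextrin scavenger throughout every destaining train, and establish that a faster-dissociating dye destains no faster. Fluid movement by itself removes only dissolved FM4-64. Membrane-bound molecules may persist or be recaptured, making the observed rate approximately the true rate times the fraction released per fusion. An escape fraction of one half means a twofold underestimate, and unequal clearance in young and old tissue could be mistaken for an effect of age on release.

Begin by washing the labeled slice in Advasep-7 or Captisol, for which 1 mM is a customary starting point. Maintain the scavenger, together with glutamate receptor antagonists, for the rest of the recording. Withdrawing it after the wash leaves nothing to collect the dye uncovered by stimulation.

Next, record several minutes of baseline and reject runs that decline by more than about 1.5% per minute. This threshold penalizes dim terminals if applied individually. Deliver the test train, and conclude with 100 seconds at 20 Hz. Subtract the final intensity and express the record relative to baseline.

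Obtain k = −(dF/dt)/F by dividing the rate of decline in each interval by the intensity at its beginning. Suitable intervals are about 20 seconds at 20 Hz and 90 seconds at 1 Hz. A single exponential is appropriate only when k is constant.

These settings derive from hippocampal cultures, and experience elsewhere is inconsistent, so validate them in slices of each age. Record FM4-64 in the absence and presence of scavenger, and FM2-10, which detaches roughly thirty times faster, in its presence. Any remaining advantage for FM2-10 calls for better clearance. Confirm also that the step between the rests flanking a brief train gives the same fractional loss per stimulated second as the onset of prolonged stimulation.

Compare ages only under matching scavenger conditions. At 20 Hz, a difference chiefly reflects the supply of reserve vesicles.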